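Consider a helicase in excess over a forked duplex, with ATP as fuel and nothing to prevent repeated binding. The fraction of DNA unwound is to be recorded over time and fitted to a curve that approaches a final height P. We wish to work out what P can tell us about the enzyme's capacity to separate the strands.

The usual treatment starts enzyme-bound DNA with ATP and writes P = u/(u + r), where u and r are effective rates of unwinding and reannealing. Its flaw is the assumption that the final mixture alone sets those rates, so that a small P must mean weak unwinding or fast reannealing.

That assumption predicts equal plateaus for identical mixtures, however they were assembled. Yet yeast Hrq1 on short forks, even as pure monomer, reaches about twice the plateau when preincubated with ATP and started with DNA. P can therefore depend on order, and one order alone cannot reveal the dependence.

To isolate it, fix the enzyme batch, final concentrations, and preincubation time and temperature. Exchange only which of ATP and DNA comes first, and calculate

R = P(ATP first)/P(DNA first).

Expect R near two for Hrq1 on such forks, and measure it afresh for any other enzyme or substrate. If R does not exceed one beyond replicate scatter, stay with DNA first and pursue reannealing, inactive enzyme or spent ATP. If it does, report the ATP-first plateau, labeled as such, as the multiple-turnover yield.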